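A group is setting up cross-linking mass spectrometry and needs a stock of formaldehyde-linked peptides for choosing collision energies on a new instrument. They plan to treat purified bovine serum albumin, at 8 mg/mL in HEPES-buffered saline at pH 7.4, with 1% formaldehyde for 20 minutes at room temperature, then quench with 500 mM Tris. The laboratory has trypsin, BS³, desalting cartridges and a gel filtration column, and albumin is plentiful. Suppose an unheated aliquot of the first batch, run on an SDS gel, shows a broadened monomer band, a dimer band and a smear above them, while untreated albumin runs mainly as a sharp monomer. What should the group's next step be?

Start with what the gel shows. The dimer and smear survive SDS and are largely missing from untreated albumin, so the treatment has joined molecules covalently. The broadened monomer fits a mixture of internal links and small adducts. Since the group only needs linked peptides to fragment, links within one albumin are as useful as links between two.

Could the smear mean the reaction went too far? Formaldehyde modifies the lysines and arginines where trypsin cuts, so we should expect missed cleavages. But monomer remains and the larger material enters the gel, which argues against an indigestible network. Isolating the dimer would just discard useful material. HEPES and salt have no primary amines to compete, and switching to BS³ would tune the instrument for a different linkage.

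Now consider the quench. One percent formaldehyde is about 330 mM, so 500 mM Tris is only a modest excess. Tris captures formaldehyde reversibly, can become attached to the protein, and may encourage fragile links to reverse during long storage. That is a reason to remove the mixture promptly, but the gel shows that plenty of links survived it.

Digestion has its own side effects. The heating often used to unfold albumin also reverses formaldehyde links, and an unheated gel says nothing about surviving that. Albumin's disulfides still need opening, but reduction works at 37 °C. Brief exposure to acid on a desalting cartridge should mostly cost adducts too fragile to serve in a stock anyway.

I would carry this batch forward. Exchange it into fresh HEPES on the gel filtration column, pool all the protein, reduce, alkylate and digest without exceeding 37 °C, then desalt and freeze aliquots. Run one aliquot before tuning, searching for peptide pairs with added masses of 12 or 24 daltons. I am confident the protein is cross-linked, and fairly confident that enough linked peptides will survive.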